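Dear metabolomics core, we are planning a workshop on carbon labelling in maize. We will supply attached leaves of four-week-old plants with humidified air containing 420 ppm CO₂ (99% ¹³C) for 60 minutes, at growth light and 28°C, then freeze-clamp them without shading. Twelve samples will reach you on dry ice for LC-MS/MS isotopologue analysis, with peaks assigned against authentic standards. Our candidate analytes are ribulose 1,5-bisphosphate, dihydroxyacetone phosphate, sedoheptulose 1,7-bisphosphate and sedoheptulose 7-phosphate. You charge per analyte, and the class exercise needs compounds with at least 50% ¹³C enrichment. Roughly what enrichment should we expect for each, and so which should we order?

The labelling conditions are sound. Attached leaves, humidified air and normal CO₂ should sustain photosynthesis, and clamping without shading protects pools that turn over in seconds. In maize the label passes through sizeable C4 acid pools, which delays its arrival in the bundle sheath, but an hour largely covers that lag. Unlabelled carbon from respiration and stored sugars should lower the plateau only moderately.

The weaker assumption is that everything extracted belongs to the Calvin cycle. A whole-leaf sample also carries mesophyll, epidermis and cytosol, and any idle pool of a compound dilutes its enrichment. Authentic standards establish identity but cannot distinguish active from idle molecules. Ribulose 1,5-bisphosphate is little affected, being made and consumed essentially in photosynthesizing chloroplasts. Dihydroxyacetone phosphate is more widespread, but its large pool exchanges rapidly between mesophyll and bundle sheath and feeds sucrose synthesis. Sedoheptulose 7-phosphate is kept in exchange with other sugar phosphates by transketolase, so it should follow them.

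Sedoheptulose 1,7-bisphosphate is the least secure. Its active pool is small, and its dedicated phosphatase is concentrated in bundle sheath chloroplasts. Aldolase can nevertheless form it elsewhere from triose phosphate and erythrose 4-phosphate, where it may turn over slowly. Even a modest amount of old material could then dominate the extract. If half the total were idle and the rest reached 90%, you would measure only 45%, and slightly longer labelling would not reliably help.

Order ribulose 1,5-bisphosphate, dihydroxyacetone phosphate and sedoheptulose 7-phosphate. I expect roughly 80–95% enrichment for the first two and 75–90% for the third, and am confident they will clear your threshold. Omit sedoheptulose 1,7-bisphosphate. My estimate of 20–45% for it is much less certain, but the risk of a slowly labelled pool makes it a poor purchase.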